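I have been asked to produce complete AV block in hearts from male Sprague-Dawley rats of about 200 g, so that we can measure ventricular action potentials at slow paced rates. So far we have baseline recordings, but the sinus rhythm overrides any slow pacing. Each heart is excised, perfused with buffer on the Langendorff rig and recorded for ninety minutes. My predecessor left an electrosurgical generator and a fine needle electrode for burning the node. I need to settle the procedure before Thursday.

My first thought is whether the needle is a problem. It becomes one in survival surgery, where an energized needle tends to stick in the myocardium, tear it on the way out and leave the rat bleeding into its chest. For that job I would rest a polished 0.8 mm blunt tip on the surface between the fat pad and aorta. Labs differ in their experience with needles, so even that choice would need a local pilot.

But these hearts are already on the rig. There is no circulating blood to lose, no animal to recover and no need for weeks of block. I can also open the right atrium and see the landmarks directly. The needle will do, and I will proceed as usual.

1. I will cannulate the aorta, perfuse with oxygenated buffer at 37 °C and allow about twenty minutes for stabilization.
2. I will record atrial and ventricular signals to establish that conduction starts out normal.
3. I will open the right atrium, sparing the sinus node, and find the apex of the triangle of Koch from the coronary sinus opening and the septal tricuspid leaflet.
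4. With the return electrode in contact with the preparation and the amplifiers disconnected, I will insert the needle shallowly and give a brief, low-power burn. A small lesion will spare the ventricular muscle we want to measure.
5. I will ease the needle out, reconnect and look for atria and ventricles beating independently. If they remain coupled, I will burn again.
6. I will start ventricular pacing and collect the recordings.
7. At the end, I will pause pacing to confirm that the block has held.

The first few hearts will tell me the lowest effective setting on our generator. I have no reason to change the electrode.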